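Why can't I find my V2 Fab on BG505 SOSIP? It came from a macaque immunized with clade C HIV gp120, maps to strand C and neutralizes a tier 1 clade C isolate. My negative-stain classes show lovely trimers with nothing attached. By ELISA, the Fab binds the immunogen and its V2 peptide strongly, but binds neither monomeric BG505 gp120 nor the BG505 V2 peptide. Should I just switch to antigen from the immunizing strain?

Yes, switch strains. The ordinary explanation, an epitope mismatch, fits your data.

Empty trimers can mislead when the epitope is present but hidden by neighboring protomers. In that situation, the Fab can bind isolated subunits of the same Env and often neutralizes better without the N156 glycan. Removing the glycan from a stabilized trimer may then reveal intact, occluded-open complexes.

Your Fab, however, also fails on BG505 gp120 and its V2 peptide, where there are no neighboring protomers to get in the way. Its binding to the immunogen shows that the Fab itself works. Opening the BG505 apex would not supply missing contact residues, so there is no reason to make BG505 N156Q.

Align the two V2 regions and look for differences within your mapped epitope. Then obtain antigen from the immunizing strain and confirm binding by ELISA or biolayer interferometry before booking the microscope. If you use a trimer, check its quality by EM, add excess Fab and process as usual. Report the present result as a lack of BG505 cross-reactivity.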